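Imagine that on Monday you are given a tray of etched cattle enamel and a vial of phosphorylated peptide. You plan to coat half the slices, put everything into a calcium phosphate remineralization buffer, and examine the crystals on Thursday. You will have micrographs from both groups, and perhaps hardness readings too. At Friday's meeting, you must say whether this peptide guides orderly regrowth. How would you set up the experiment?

Ask for a later meeting, and order artificial saliva. Thursday's slices could all look disordered even if your peptide works. That is what happens after three days in buffer with two related coatings that guide orderly repair in saliva. We have possible explanations, but no confirmed one. So give your coated and uncoated slices six days in commercial artificial saliva at 37 °C, refreshing it each morning. Then compare their cross-sections and hardness. Make your call from that comparison, and never throw out a coating on the buffer result alone.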